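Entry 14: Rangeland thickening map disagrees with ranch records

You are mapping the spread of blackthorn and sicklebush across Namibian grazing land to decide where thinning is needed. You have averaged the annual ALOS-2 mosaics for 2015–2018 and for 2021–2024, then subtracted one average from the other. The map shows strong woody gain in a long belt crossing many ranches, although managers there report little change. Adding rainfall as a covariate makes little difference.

Likely cause: If the belt follows boundaries in the date layers, suspect an unusual acquisition. A wet late pass mimics growth, and averaging merely dilutes it. Weather covariates can fail, probably partly because the provider has already adjusted the paths.

Remedy: Let the change data identify the offending passes.

1. At one hectare, in linear power, compute 100 × (late − early) / (early × years elapsed) for all 16 year pairs.
2. Inside windows 240 km across track by 90 km along, segment each map by days between acquisitions.
3. Record each segment's lower and upper quartiles, plus its share of wooded pixels (over 10 Mg C/ha) exceeding the all-pair median change.
4. Flag segments with any statistic outside that window's 10th–90th percentiles.
5. Step the window by thirds, masking areas from a pair when most of their windows flag them.
6. Rebuild both averages and their dates, weighting each year by its surviving pairs at each pixel.

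Verification: The belt should fade while known thinning remains visible. Bias common to an entire period will escape this screening.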